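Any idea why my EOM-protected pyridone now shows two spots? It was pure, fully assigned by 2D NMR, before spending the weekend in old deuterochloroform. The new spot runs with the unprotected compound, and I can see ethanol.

Acid in the old deuterochloroform has almost certainly removed some of your EOM group. Chloroform generates HCl (here DCl) and phosgene on exposure to air and light, and with a little water this cleaves the group to the parent pyridone, ethanol and formaldehyde. That accounts for both the new spot and the ethanol, and gives you no reason to doubt your original assignment.

To confirm it, co-spot with the parent and integrate the EOM methylene against the combined ring signals to see how much survives. You may also see formaldehyde near 9.7 ppm or diethoxymethane near 4.7 ppm, though their absence means little.

Rescue the sample now, because it will keep reacting:

- Pour the solution into saturated sodium bicarbonate, extract with dichloromethane and dry over sodium sulfate. Don't evaporate it before neutralising, as that can drive further cleavage.
- Separate on a short silica column with 1% triethylamine in the eluent. The free pyridone is usually much more polar and may need some methanol to elute.
- If most has been cleaved, collect the parent and reprotect it with your next batch. For just a few milligrams, taking a fresh sample is more sensible.

Compare the recovered material with your original spectrum. If yours is the O-protected isomer, acid can also promote migration to nitrogen, which would move the methylene carbon from about 90 to about 75 ppm, although nothing you describe suggests this.

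Any bulk material that never met that solvent should be fine, and a quick TLC will tell you. Store it cold, dry and free of chlorinated solvent residues.

For future spectra, use deuterated benzene or acetone, or pass fresh deuterochloroform through basic alumina just before use, and recover samples the same day. Retire the old bottle. Shaking a little with water and testing the water with pH paper, in the hood, will show whether other bottles have turned too.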